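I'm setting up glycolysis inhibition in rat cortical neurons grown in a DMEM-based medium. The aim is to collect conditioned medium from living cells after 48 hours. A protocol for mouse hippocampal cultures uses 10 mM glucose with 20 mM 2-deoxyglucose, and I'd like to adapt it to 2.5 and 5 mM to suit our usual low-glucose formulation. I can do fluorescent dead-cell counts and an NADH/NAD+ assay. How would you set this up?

Treat 2.5/5 mM as a new condition, because keeping the ratio does not guarantee the same toxicity. In sparse mouse hippocampal cultures about two weeks old, 10/20 mM causes no detectable excess death, but death at 48 hours rises as both sugars are lowered together. That trend rests on limited evidence, and its cause is unknown. Neither it nor the tolerance of 10/20 mM is established for rat cortical cells or your medium, so you need to check both.

Good survival in your low-glucose formulation does not settle the question. The mouse cultures show no clear extra death at 2 mM glucose alone, yet they lose cells when 4 mM 2-deoxyglucose (2DG) is present too. In your experiment, dying cells would also spill their contents into the medium you collect.

1. Make 10 mM glucose with 20 mM 2DG your starting candidate. Include 2.5/5 mM alongside it if you still want that option.
2. Give each mixture a control with identical glucose and mannitol in place of 2DG to match osmolarity. Keep wells in your normal medium as well.
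3. At 48 hours, express propidium iodide-positive nuclei as a fraction of Hoechst-positive nuclei. Do this in independent preparations.
4. If a mannitol control shows excess death, sort out the medium first. If only the mixture does, compare several absolute concentrations at 1:2, each with its own control. Dilution may not help, and pairs above 10/20 mM are not established as safe.
5. Keep some wells until 96 hours to confirm survival beyond collection time.
6. Assay NADH/NAD+ at two hours in the exact mixture you favor. A value below its matched control is indirect evidence of inhibition.

Begin with 10/20 mM, and collect conditioned medium only from a mixture that inhibits glycolysis and matches its controls for survival in your rat cells.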